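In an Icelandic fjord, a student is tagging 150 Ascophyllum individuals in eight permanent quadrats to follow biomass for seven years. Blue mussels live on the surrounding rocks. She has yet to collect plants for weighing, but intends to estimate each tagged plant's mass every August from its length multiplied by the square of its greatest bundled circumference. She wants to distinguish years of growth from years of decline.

Question 1. Suppose mussels settle in the canopy and add 10% to a plant's girth, then disappear the following year. What would she conclude if the plant itself never changed?

Answer. Since 1.1² is 1.21, she would infer a 21% gain followed by a loss. Both would be false.

Question 2. Why can she not remove the mussels before measuring?

Answer. Their byssus threads tie the shoots together, and separating these breaks them. She would be causing losses in the plants she is tracking. Both breakage and inflation are known only from field experience, so she could gauge their size by cleaning fouled plants away from her quadrats.

Question 3. What should she record from the first August, and at what cost?

Answer. For plants over 10 cm, she should record length (L) and the circumference of all shoots 2–3 cm above the holdfast (c), without untangling anything. Outside plants, measured identically and then cleaned and weighed, supply the fit ln(mass) = a + b ln(L × c). Individual estimates will be noisier, so she should rely mainly on quadrat totals.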